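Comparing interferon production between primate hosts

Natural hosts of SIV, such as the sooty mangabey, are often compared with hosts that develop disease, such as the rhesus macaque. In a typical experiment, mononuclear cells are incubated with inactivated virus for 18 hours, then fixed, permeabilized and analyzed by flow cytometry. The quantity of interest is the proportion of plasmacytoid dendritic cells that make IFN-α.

Add brefeldin A (10 µg/mL) about 2 hours after the virus in both species. Transcription is vigorous by then, and it subsequently declines in mangabeys while persisting in macaques. Because only retained cytokine is detected, allowing 8 hours for the response to develop can miss the mangabey burst and exaggerate the species difference. Start from freshly drawn blood, since a delay of hours may also depress mangabey responses. Neither precaution is thoroughly documented; verify them by dividing one sample among different processing delays and among blocks at 2, 4 and 8 hours.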